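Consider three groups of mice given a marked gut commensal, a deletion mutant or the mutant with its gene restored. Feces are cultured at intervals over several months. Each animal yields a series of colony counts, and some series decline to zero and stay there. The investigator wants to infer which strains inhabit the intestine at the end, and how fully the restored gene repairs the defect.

A pellet contains only departing bacteria, and its plate detects them only above a threshold. Zero therefore limits shedding without fixing any region's population. Residents can remain at tenfold to a hundredfold that threshold after months of zeros, and a complement can equal wild type internally while shedding less.

It follows that colonization and rescue require direct measurement. Necropsy all animals, whatever their fecal status, and selectively plate proximal small intestine, ileum, cecum and colon contents separately. Compare strains regionally using CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Hidden carriage is sparsely documented, so measure its frequency against final pellets.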